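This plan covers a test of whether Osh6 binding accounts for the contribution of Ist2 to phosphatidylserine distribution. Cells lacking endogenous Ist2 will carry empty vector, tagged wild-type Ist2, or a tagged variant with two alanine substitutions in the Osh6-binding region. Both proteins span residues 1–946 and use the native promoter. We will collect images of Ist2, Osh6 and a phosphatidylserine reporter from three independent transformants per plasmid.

The variant will be compared directly with wild type. Interpretation becomes difficult when a construct removes one of Ist2's membrane anchors, because the long disordered linker is then left free and the protein may mislocalize and apparently aggregate. That behavior is not consistent across labs and should be checked by imaging in anyone's truncations. Here the variant runs through residue 946 and retains both the transmembrane domain and the plasma-membrane-binding end. Its linker is held as usual, so no replacement anchor or graft is needed.

We will record cortical Ist2 intensity as the routine expression and localization control. For Osh6 and for the reporter, we will calculate the background-subtracted ratio of peripheral to internal fluorescence in each cell, with sample identities hidden. Ratios will be averaged within each transformant, and transformants will serve as the replicates. Empty vector will define complete loss of function. If the variant reaches the cortex normally but both ratios fall toward the empty-vector values, we will conclude that Ist2 supports phosphatidylserine distribution by recruiting Osh6.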